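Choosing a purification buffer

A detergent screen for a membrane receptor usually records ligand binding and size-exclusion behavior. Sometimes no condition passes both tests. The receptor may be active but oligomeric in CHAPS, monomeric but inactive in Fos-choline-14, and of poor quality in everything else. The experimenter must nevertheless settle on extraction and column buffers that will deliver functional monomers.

Particle size and binding report two separate jobs, dispersing the membrane and preserving the receptor, and different detergents can perform them in the same solution. When Fos-choline-14 provides the micelles, CHAPS is needed only as an additive. It preserves binding at 0.1%, about a fifth of its critical micelle concentration.

Accordingly, solubilize membranes with 0.25% Fos-choline-14 and 0.1% CHAPS (w/v). Perform affinity and size-exclusion chromatography with both at 0.1%, keeping ligand and cholesteryl hemisuccinate present throughout. At no stage of purification should CHAPS outweigh Fos-choline-14.

Exchanging gradually into the milder detergent seems safer, but a four- to fivefold excess of CHAPS yields oligomers or aggregates. Because oligomers can bind ligand, an activity assay alone will miss this failure. If the recipe needs adjustment, fix Fos-choline-14 and find the lowest CHAPS concentration that maintains binding in the monomer fraction.

These amounts were established for the melatonin receptor MT1, and it is uncertain whether the ratio or the absolute CHAPS level matters more. Confirm particle size for each new receptor by negative-stain electron microscopy.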